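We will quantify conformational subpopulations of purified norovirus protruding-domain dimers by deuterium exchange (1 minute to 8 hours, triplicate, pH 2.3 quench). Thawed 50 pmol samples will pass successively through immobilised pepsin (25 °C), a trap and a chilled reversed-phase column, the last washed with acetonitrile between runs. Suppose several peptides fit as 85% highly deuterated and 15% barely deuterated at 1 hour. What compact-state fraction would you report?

Deuterium exchange reveals subpopulations as separate isotope envelopes, but any peptide retained from an earlier injection loses its label in the aqueous solvent and reappears looking highly protected. Here only the analytical column is described as washed. Material left on the pepsin column or trap could readily supply a barely deuterated 15%, and triplicates would reproduce it.

I would report no compact-state fraction yet. Run blanks through the whole system after samples, and inject a fully deuterated control, which should show no low-mass envelope. Wash the pepsin column with acidic guanidine, clean the trap and repeat. Only a population that survives this, with a coherent exchange time course, merits quantification.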